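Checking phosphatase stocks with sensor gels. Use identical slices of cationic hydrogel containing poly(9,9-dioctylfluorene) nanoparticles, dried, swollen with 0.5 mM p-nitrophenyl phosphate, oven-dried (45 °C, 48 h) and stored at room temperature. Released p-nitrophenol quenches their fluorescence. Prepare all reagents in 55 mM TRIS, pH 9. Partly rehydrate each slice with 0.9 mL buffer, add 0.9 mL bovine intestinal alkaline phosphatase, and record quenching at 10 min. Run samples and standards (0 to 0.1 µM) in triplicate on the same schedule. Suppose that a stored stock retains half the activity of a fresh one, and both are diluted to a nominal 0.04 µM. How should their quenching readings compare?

At a nominal 0.04 µM, the stored stock supplies the activity of 0.02 µM fresh enzyme. The question is whether anything besides activity separates its reading from those of the fresh stock and standards.

Fluorescence could fall without enzyme through continued swelling, photobleaching or spontaneous substrate hydrolysis, including during the 48 h of drying. However, the slices share their preparation, buffer, volumes and timing, so the zero standard experiences the same changes. A common background does not cancel in a raw ratio of quenching values, but it is accounted for by reading both against the standard curve. To spoil the comparison, it would have to consume much of the substrate or fluorescence range. That is unlikely, since uncatalysed hydrolysis at pH 9 is slow and the illumination is brief.

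Substrate depletion could also compress the difference. Freely mixed, this much enzyme could hydrolyse the substrate within minutes. Here, though, the substrate starts inside a cationic gel that tends to retain it, and the large enzyme must enter from outside. Protein diffusion covers only roughly a few tenths of a millimetre in ten minutes, so only part of the enzyme meets the substrate. For the readings to coincide, the response would have to plateau by 0.02 µM, which would be obvious in the standards. Transport is the same for samples and standards because they contain the same enzyme, and the trace of inactive protein should not appreciably alter it.

The stored stock should therefore quench less, leaving a brighter slice. It should read like the 0.02 µM standard, while the fresh stock reads like the 0.04 µM standard. Its blank-corrected response will be about half where the calibration is linear, and somewhat more than half if the curve flattens, so the activity ratio should be taken from the interpolated concentrations.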